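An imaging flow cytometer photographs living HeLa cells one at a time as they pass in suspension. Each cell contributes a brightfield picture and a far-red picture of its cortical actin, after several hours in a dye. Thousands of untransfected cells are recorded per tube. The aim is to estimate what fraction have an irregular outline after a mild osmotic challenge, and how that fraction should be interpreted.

Each snapshot records everything that happened beforehand, so the irregular fraction combines baseline, osmotic and dye effects. Counting more cells cannot remove the last contribution. SiR-actin stabilises filaments and can produce blebs and aggregates at just 100 nM over six hours, or blebs inside an hour with verapamil. Shrink that contribution by choosing the more loosely binding SiR-XActin at 0.5–1 µM, given two hours beforehand without verapamil. Weak binding also means rapid washout, so keep it in the sample buffer. Verify the result in your instrument by comparing brightfield outlines with a solvent-only tube.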